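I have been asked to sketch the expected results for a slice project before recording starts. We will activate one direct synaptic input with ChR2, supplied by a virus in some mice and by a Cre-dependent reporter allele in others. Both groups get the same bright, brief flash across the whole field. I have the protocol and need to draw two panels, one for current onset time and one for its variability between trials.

Each onset comes from light charging axons to threshold, followed by conduction and release. Reporter axons probably carry less ChR2, so they should fire later, but a strong flash should still fire them reliably. My instinct to add jitter therefore misleads me, because a repeated delay leaves the standard deviation unchanged: SD(L + c) = SD(L). I will draw reporter latencies higher and jitter equally low, with overlapping points. The evidence comes from one pathway, so I will check each pilot cell's mean and standard deviation using single sweeps.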